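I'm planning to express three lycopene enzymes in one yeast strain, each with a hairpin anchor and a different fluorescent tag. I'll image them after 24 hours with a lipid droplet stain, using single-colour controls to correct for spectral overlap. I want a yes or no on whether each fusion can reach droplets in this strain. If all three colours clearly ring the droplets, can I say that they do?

Best answer. Most people would ask about bleed-through, but your single-colour controls cover that.

What caught my eye was several proteins heading for the same limited site, where each can reduce the others' share. Some peroxisomal transporters, for instance, seem unable to carry ATP in oleate-fed yeast, probably because a fatty acid derivative monopolizes them. Droplet anchors appear to compete too, which can dim signals and drop yield well below that of the best single fusion. Labs disagree about the yield penalty, so anyone optimizing titer should screen single anchors and orientations first, then check combinations against the best.

For competition to mislead you, though, your conclusion would have to rest on an amount or an absence. It could weaken a ring or erase it, but a visible ring still means that the protein arrived. So yes, report that all three reach droplets. You need no additional strains.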